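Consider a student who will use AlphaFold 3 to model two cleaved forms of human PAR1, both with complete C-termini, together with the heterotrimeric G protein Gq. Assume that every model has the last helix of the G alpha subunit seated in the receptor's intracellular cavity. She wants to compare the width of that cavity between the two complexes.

When can such widths mislead?

They can mislead when human PAR1 is predicted without partners, because AlphaFold 3 then frequently fills the supposedly vacant cavity with the receptor's disordered tail. Insertion calls for a second prediction lacking the tail.

Does that concern apply to her complexes?

No. Gq already occupies the site in every model, leaving no room for the tail, and the width around Gq is what she wants.

How should she proceed?

She should keep both sequences whole and compare the width distributions as predictions for Gq-bound receptors.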